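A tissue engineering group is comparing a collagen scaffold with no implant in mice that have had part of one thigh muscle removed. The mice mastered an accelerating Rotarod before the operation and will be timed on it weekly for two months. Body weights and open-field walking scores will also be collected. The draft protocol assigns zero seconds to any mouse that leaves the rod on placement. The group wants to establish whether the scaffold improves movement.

**Question 1. What could go wrong with the draft scoring?**

It treats a mouse that will not try as one that cannot perform, and prior training does not rule out refusal. If a fraction p refuse independently of ability, genuine times with mean m and standard deviation s acquire a mean of (1 − p)m and a variance of (1 − p)s² + p(1 − p)m². Refusal by a third of each group would erase a third of the difference between them. Excluding all zeros would instead exaggerate recovery by removing the worst affected mice.

**Question 2. What should happen at the apparatus?**

Above all, participation needs its own entry, based on a definition settled in advance. With the forelimbs intact, an attempt means a forepaw grasp and a visible effort to stay aboard. An operator unaware of treatment films the trial and records this before the time.

Effort followed by immediate failure is inability and earns 0 s. Effort followed by a later fall earns the measured latency. Jumping, releasing passively or failing to grasp calls for a rest, an examination for pain or illness, a cage-lid grip check and at most two retries. Continued non-attempts are logged as refusal with no latency. Each row lists grasp, hindlimb stepping, outcome code, retries, latency, weight and that week's walking score.

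**Question 3. How should the results be analysed and checked?**

Following a prewritten rule, the group averages each session's attempts, inability zeros included, and marks sessions without any as missing. It tabulates refusals by treatment and week. Since impairment may cause refusal, it also analyses refusals as zeros and states whether the answer differs.

A second blinded rater should recode the videos, because the grasp criterion has not been validated and would be unsuitable with forelimb weakness. Zeros from mice that walk with weight support need review, and late declines should be compared with weight gain. Group sizes should allow for refusals, with open-field scoring remaining primary unless a pilot shows that most mice participate. Cleaner coding may still show no scaffold effect.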